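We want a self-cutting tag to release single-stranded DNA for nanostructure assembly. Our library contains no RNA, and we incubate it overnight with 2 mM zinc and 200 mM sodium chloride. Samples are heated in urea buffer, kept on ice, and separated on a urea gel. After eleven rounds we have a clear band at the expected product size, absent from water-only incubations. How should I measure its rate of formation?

A rate will only mean something once you have shown that the backbone breaks. While your salty samples sit on ice, guanine-rich strands can refold into compact shapes that survive the gel and look shorter. Your water control removes the ions needed for either folding or catalysis, so it cannot separate them.

Put different dyes on the two ends of the pool. Hydrolysis should give two fragments with one color each. A fast band carrying both colors, with no small fragment, indicates folding. Confirm by eluting it, heating without salt, and immediately rerunning it with markers to see whether it returns to full length.

Quench each time point with 4 mM EDTA, precipitate with ethanol, and wash with 70% ethanol. Take up the pellet in 7 M urea plus EDTA, adding no salt. Give it five minutes at 90 °C and load directly from the block. Dropping the wait on ice is the crucial change.

Evidence for this artifact is limited and comes from RNA-cleavage selection, but folding needs no RNA. If your band proves mostly intact, reselect from an early round this way.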